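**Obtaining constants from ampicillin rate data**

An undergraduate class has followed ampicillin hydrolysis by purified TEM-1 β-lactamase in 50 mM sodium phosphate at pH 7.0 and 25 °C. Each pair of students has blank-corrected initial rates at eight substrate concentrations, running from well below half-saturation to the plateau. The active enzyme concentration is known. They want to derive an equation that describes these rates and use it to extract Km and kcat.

Free enzyme E binds substrate S, and the bound enzyme turns over to release product. At steady state, the total bound enzyme equals [E][S]/Km. If a buffer species B also occupies the active site, it holds a further [E][B]/Ki. Adding these pools gives:

[E]total = [E](1 + [S]/Km + [B]/Ki)

The rate is kcat times the substrate-bound pool, so:

v = kcat[E]total[S]/(Km(1 + [B]/Ki) + [S])

The buffer term matters when [B] approaches or exceeds Ki. That happens with KPC-2, for which phosphate has a Ki around 7 mM and a 50 mM buffer raises Km and IC50 values severalfold. That enzyme calls for dilute HEPES with NaCl, checked by varying the buffer at constant ionic strength.

The class, however, is using TEM-1, which phosphate barely affects. The term can be dropped, leaving:

v = Vmax[S]/(Km + [S])

The students should keep their buffer and fit this equation by nonlinear least squares. After checking the residuals, they calculate kcat = Vmax/[E]total and report both constants, uncorrected, with their uncertainties and assay conditions.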